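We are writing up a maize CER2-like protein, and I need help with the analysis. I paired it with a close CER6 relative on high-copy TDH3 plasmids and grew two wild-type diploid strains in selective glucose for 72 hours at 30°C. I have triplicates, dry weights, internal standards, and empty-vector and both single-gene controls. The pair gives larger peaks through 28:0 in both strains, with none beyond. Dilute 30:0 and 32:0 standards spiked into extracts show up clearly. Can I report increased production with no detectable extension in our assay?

A rushed verdict would dismiss your missing 30:0 as an induction problem and send you off to rebuild suitable plasmids. That worry applies when maize pairs are expressed from GAL1 for about two days on galactose, which can raise amounts while hiding extension. Haploid elongase mutants can also give misleading negatives. However, TDH3 is the GPD promoter, and you used it on glucose for three days in two intact diploids. Those are the conditions I would have requested, so go ahead with the normal analysis.

1. Assign the peaks using your standards, and integrate all samples with the same settings.
2. Divide each peak area by the internal standard area and multiply by the quantity of standard added. Apply the response correction, then divide by dry weight.
3. Sum the very long chain fatty acids for each culture. Plot individual values and means, keeping the strains separate.
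4. Compare the pair with all three controls. Give the fold change over the synthase alone, with its uncertainty, because that comparison shows what the accessory protein adds.
5. List the longest detected product for each construct in its own column. Estimate detection limits for 30:0 and 32:0 from your spiked extracts, and report both as below those limits.
6. Put the promoter, medium, temperature, harvest time and strain names in the figure legend.

If the increase survives normalization, you can write, "Coexpression increased very long chain fatty acid content in both strains without detectable extension beyond 28:0 under these conditions."

Keep the statement tied to this synthase and this assay. Yeast does not reproduce the full range of chain lengths found in maize, so a claim about what the protein does in the plant would need mutant or complementation evidence. The narrower claim you propose needs no further yeast cultures.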